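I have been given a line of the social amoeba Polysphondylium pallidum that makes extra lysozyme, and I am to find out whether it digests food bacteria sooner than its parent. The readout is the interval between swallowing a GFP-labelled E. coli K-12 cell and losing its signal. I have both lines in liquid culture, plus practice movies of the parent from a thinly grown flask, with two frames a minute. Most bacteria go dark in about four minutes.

A rushed comparison could call the extra lysozyme useless even if it works. Four minutes is just eight frames, which leaves hardly any interval to shorten. My first job is therefore to slow the parent.

In Dictyostelium eating Klebsiella, growth to high density slows destruction roughly three- to sixfold. That is an unexplained observation from one pairing, so I must check whether it carries over. I will harvest the parent alone at several densities, starting with 0.7, 2, 3.5 and 5 × 10⁶/mL, and commit to the lowest giving a median of 15–20 minutes with normal crawling and feeding. If none does, density is the wrong tool here.

Then I will film both lines at that density on separate, repeated days, always side by side. Counts and uptake must match, since a more crowded parent could fake a benefit. Each day yields one score, 100 × parent area / test area under the Kaplan–Meier curves over 0–75 minutes. Scores consistently above 100 would mean faster digestion, at least in dense cultures.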